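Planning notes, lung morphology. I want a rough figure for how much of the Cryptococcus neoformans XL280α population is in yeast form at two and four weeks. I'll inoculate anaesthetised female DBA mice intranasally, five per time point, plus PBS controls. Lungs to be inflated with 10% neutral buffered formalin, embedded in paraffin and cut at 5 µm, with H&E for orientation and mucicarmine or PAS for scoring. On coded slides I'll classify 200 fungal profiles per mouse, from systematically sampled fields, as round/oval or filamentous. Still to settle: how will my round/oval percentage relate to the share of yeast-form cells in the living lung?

XL280α filaments readily on cool, nutrient-poor media, but an inhaled cell meets 37°C and high carbon dioxide, which favour encapsulated budding growth. After the mouse dies, the cell cools for only minutes before formalin arrives, whereas producing a hypha takes hours. Promptly fixed lungs should therefore retain the living growth form.

Fixation and dehydration then shrink the capsule and can collapse some yeasts into crescents. To alter the score, however, processing would have to produce long, parallel-sided forms, which a dented yeast wall does not resemble. Collapsed and budding cells should be counted as yeasts.

Finally, the knife can cut a filament transversely, leaving a round profile that inflates the yeast count. Conversely, long filaments intersect more sections than compact cells do. These biases would matter in a heavily mixed population, but are small when filaments are scarce. For illustration, if 4% of profiles came from filaments and half looked round, the score would be 98% instead of 96%. Abundant filaments would reveal themselves through oblique and longitudinal cuts.

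The round/oval percentage should thus be a fair rough estimate of the living yeast share, with yeasts probably predominating strongly at both times and agreement within roughly a few percentage points. It is best reported as a percentage of profiles.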